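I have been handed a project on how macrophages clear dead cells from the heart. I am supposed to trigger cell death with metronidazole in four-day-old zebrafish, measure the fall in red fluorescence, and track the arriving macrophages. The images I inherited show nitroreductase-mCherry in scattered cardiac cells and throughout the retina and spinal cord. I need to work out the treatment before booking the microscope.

A bath would create neural debris that could also attract macrophages, so I will try caudal vein injection. My dilution arithmetic looks discouraging, but it ignores that the heart meets the bolus first. The drug can penetrate nervous tissue without necessarily reaching a killing dose. Route could therefore provide the selectivity my promoter lacks. Evidence covers just one driver, so I will pilot against vehicle injections, calculating 1 − treated mean / vehicle mean from background-corrected heart, retina and spinal cord signals. I want the lowest dose that depletes only the heart.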